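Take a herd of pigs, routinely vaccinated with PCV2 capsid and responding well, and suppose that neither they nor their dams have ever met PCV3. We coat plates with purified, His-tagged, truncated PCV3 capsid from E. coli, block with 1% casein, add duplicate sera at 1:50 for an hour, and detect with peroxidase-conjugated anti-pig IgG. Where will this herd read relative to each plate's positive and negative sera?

We expect the herd to read down with the negative sera, well below the positives. We might wonder whether their plentiful PCV2 antibodies could bind the coating, especially at only 1:50. That would require shared epitopes, but the two capsids are only roughly a third identical in amino acid sequence, leaving little common surface for an antibody to recognise. The replicase is more conserved, but it is neither the vaccine antigen nor on our plates. Even a strong vaccine response should therefore add little to the ordinary background of pig serum. We will see some scatter between animals around the negative control, and the herd will read as PCV3 seronegative.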